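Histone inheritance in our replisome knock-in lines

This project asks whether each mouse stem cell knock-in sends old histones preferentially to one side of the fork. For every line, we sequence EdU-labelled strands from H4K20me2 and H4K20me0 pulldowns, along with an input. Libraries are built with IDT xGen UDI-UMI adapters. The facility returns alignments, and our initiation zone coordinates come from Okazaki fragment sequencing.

1. Split fragments into forward (F) and reverse (R) by read 1, and check the scripts for existing strand swaps. Two reversals would cancel.
2. Calculate counts per million in 1 kb bins, averaging over 30 bins each way to reduce noise.
3. Subtract stranded input to remove background, and set negatives to zero. Drop bins with both strands under 0.3, because sparse signal gives unstable ratios.
4. **Calculate partition as (R − F)/(R + F) from unswapped counts.** This step decides the conclusion. Our adapters are reported to yield the complement of the nascent strand in SCAR-seq, so the standard formula would exchange leading and lagging while looking entirely plausible.
5. Average around initiation zones. Because forks diverge there, leading bias appears as a trough on the left and a peak on the right.
6. **Carry MCM2-2A cells through the same workflow and require leading-biased H4K20me2.** The reported reversal lacks a direct adapter comparison, so this control has the final say. Matching replicates and opposing H4K20me2 and H4K20me0 profiles cannot substitute, since both persist when every sign is wrong.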